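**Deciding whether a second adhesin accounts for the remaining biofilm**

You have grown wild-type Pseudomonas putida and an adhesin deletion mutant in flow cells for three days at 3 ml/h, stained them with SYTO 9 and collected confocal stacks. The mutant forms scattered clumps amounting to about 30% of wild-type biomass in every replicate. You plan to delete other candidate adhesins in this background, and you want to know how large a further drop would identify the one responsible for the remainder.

Data like these arise when the stain labels everything lying near the glass. Slow flow through millimetre-scale channels exerts very little force, so settled cells and loose aggregates stay put, and SYTO 9 stains them alive or dead. Every replicate shares this bias. If two thirds of your mutant's signal were loose, its true level would be 10%, and you could spend months seeking an adhesin for cells that never adhered. The loose share has no established size, so measure it before building more strains.

1. Estimate wall shear stress as 6μQ/(wh²), using viscosity, flow rate, channel width and depth. A channel 4 mm wide and 1 mm deep gives roughly 1 mPa at your flow.
2. Grow fresh channels, including wild-type spares. Increase the flow through the spares in stages until drifting cells vanish and biomass levels off, without tearing established structures. No standard rate or duration exists.
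3. Photograph marked fields in the experimental channels by transmitted light or reporter fluorescence.
4. Flush every channel at the chosen rate for the same time, using complete medium at growth temperature. Record the duration and ml/h, since pump settings depend on tubing.
5. Revisit the fields. With a reporter, the retained fraction is biomass after flushing divided by biomass before.
6. Restore the growth flow and stain with SYTO 9 and propidium iodide. Quantify retained biomass and the membrane-damaged fraction, and note filaments, which suggest inhibited division.
7. Confirm that the wild type stayed intact, that the mutant grows planktonically in this medium, and that complementation restores flush-resistant biofilm.

If viable clumps remain, use their biomass as the baseline for the double mutants. If almost everything leaves, report loosely associated cells, and recognise that the 30% was poor evidence for a second adhesin. Keep the earlier images if weak attachment interests you, because flushing can also strip real but fragile biofilm.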